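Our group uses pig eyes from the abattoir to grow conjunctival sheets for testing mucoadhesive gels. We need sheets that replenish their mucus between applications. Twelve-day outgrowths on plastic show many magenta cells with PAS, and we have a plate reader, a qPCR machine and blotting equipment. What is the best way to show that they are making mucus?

Most people would rinse the sheet and assay the mucin that reappears. Yet old granules could supply that even after MUC5AC transcription stops and intact protein has almost vanished.

Save fresh epithelium from each pig, then sample outgrowths on days 7 and 14. Against the fresh sample, measure MUC5AC mRNA, normalized to stable genes, and blot signal around 500 kDa and higher. Follow cellular and released mucin per total protein, with equal collection times. Accept sheets only when all four are sustained. Evidence for pigs is thin, so establish acceptable levels in pilot animals.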